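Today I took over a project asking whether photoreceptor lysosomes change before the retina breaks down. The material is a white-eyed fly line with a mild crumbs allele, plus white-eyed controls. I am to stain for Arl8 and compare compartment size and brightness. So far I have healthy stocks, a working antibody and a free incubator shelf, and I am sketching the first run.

Arl8 images record how a photoreceptor has been living, including how much light it received. Light drives rhodopsin turnover, which probably loads the degradative pathway and exposes this mutant's defect. My instinct is to protect unpigmented eyes with a few hundred lux, but that could make the genotypes look alike.

I will let dark nights provide the protection. Adults will get five days at 25°C on food with carotenoids, with 12 hours at 2,100–2,500 lux and 12 hours of darkness. This mutant's retina holds up for ten days that way. Continuous light would make controls cluster too and erase the difference.

Before measuring, I need to see intact rhabdomeres by phalloidin and rows of Arl8 spots in controls. Missing rows with few clusters would point to weak lighting. Then I will express size and intensity relative to controls processed alongside.

The settings rest on one allele in one laboratory, and failure in dim light is inferred, so I will check my lamps against those rows. Any other mutant gets its own brightness and duration pilot, since some lose rhabdomeres at 1,200–2,000 lux even with nights.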